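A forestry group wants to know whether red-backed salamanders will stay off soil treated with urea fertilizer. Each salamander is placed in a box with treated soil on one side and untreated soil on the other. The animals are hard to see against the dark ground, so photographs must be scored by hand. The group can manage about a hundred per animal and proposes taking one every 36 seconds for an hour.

Spread those photographs across 24 hours, one every 15 minutes, using infrared in darkness. To see why, note that the fraction of photographs showing an animal on treated soil estimates its occupancy only during the period photographed. A resting salamander yields nearly identical pictures, so close spacing adds little. Its eventual choice of resting place may come hours later, so stopping early can give 50% despite strong avoidance. The same effort therefore tells you far more when spread out. This reasoning is borrowed from toads, so check that cumulative occupancy levels off in your salamanders.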